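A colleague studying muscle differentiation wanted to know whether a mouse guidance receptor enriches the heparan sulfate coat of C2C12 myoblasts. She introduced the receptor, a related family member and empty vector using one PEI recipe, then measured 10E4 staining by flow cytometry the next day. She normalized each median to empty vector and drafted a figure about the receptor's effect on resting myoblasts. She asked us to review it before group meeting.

Staining after transfection reflects both the heparan sulfate a cell normally carries and whatever it lost during delivery. PEI attaches to heparan sulfate proteoglycans and encourages their internalization, so her reference wells may sit below normal. A receptor that counteracts this loss would look brighter than both vector and its relative while adding nothing to resting cells. Using one recipe throughout cannot reveal this, because every well was exposed.

We recommend the following repeat, in which the first two steps matter most.

1. Deliver all three plasmids with Lipofectamine, and base the figure on that comparison. Run the PEI set in parallel, add untreated myoblasts and collect everything at once without trypsin.
2. Stain with 10E4 and begin by comparing each vector sample with untreated cells. Accept the lipid only if staining is unchanged, since cationic lipids can also interact with proteoglycans. If it fails, use electroporation or stable inducible expression.
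3. Show that similar amounts of receptor reach the surface with either reagent. The detection probe must not bind heparan sulfate.
4. Subtract background from the medians and compute R = receptor / vector within each reagent. Report log R(PEI) − log R(lipid) with a confidence interval from independent transfections.

She can argue for a richer resting coat if the receptor raises staining with both reagents and exceeds untreated myoblasts. If it only narrows the gap between PEI-treated and untreated cells, protection is the likelier reading. That could be real trafficking biology, but the legend should call it PEI-dependent.

Any statement about endocytosis needs a direct uptake measurement, as shedding and epitope masking can also reduce staining. A pull-down would be insufficient, because proteins can bind proteoglycans without preserving them at the surface.

PEI-driven uptake has independent support, whereas protection rests on limited observations in one human line. Her repeat will show whether either matters in myoblasts at her dose and timing.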